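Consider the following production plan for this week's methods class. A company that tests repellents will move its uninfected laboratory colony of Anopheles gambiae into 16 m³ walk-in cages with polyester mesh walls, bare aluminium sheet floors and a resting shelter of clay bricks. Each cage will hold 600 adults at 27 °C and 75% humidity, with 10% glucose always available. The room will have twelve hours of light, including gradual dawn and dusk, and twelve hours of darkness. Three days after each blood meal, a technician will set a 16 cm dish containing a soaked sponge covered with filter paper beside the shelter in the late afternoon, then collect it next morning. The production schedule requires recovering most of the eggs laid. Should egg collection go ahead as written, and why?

What has to be true for this dish to recover most of the eggs? Females must hold them until it arrives, then prefer it to every other surface in the cage.

Is the timing wrong? At 27 °C, eggs mature in two to three days, and females generally retain them until they find a suitable site. They lay from dusk into the night, which the collection covers. Will the paper dry out? That is unlikely over a soaked sponge at 75% humidity. Is the dish too small? It can hold many thousands of eggs, and it sits beside the resting site. Will mating fail? The space and gradual dusk should favour swarming.

Could anything else pass for water? The mesh is dry, the bricks are not described as wetted, and sugar feeders usually expose little wet surface. The floor is harder to dismiss. Gravid females choose sites partly by sight, and in dim light a broad, horizontal sheet of reflective aluminium might resemble a pool. They can also drop eggs while hovering, so they need not discover by touch that it is dry.

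Wouldn't moisture guide them to the dish anyway? It might, and bare metal polarizes light much less than water does. But the dish is a tiny source in a large, humid cage, and nothing stated shows that it wins. The floor is also available on the second night, when some females will already be gravid.

Would the technician notice a loss? Probably not, because scattered eggs would dry out and look like dust, while the dish could still hold a convincing batch.

I would therefore cover the aluminium with dry, matte, pale paper before stocking the cages, then collect as scheduled. During the first cycle, I would count eggs on sample areas of that paper and compare the estimated floor total with the dish count. I am unsure how many eggs bare metal would divert, but fairly confident that with it covered, the dish will receive most of them.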